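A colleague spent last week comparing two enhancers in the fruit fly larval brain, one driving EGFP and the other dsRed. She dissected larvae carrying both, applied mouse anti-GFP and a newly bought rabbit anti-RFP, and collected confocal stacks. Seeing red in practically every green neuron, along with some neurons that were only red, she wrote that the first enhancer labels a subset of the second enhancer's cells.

The subset claim is premature. An anti-RFP that also recognizes EGFP would give this same picture even if the enhancers shared no neurons. Her red-only cells merely show that dsRed does not appear green. Such binding has been described for one rabbit antibody in cultured cells, and its prevalence is unknown. She should put brains carrying only the EGFP transgene through the whole protocol. If their green neurons stain red, and omitting anti-RFP removes that signal, she needs a different antibody, checked the same way, before comparing the enhancers.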